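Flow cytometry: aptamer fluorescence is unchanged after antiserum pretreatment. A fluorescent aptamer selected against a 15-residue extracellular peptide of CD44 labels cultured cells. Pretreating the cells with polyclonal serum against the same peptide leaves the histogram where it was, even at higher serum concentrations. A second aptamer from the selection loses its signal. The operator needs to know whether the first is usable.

Do not discard it yet. The peptide has room for two epitopes, and extra serum cannot cover one that its antibodies ignore. Capture those antibodies on protein A beads, incubate with or without peptide, wash, and add aptamer. Wash again and measure retained aptamer by real-time PCR. Peptide-dependent enrichment, absent for the blocked aptamer, supports a separate site. Next, label cells with aptamer premixed with a 50-fold molar excess of recombinant CD44. Fluorescence should drop while that of an unrelated aptamer persists. Passing both checks supports CD44 binding without excluding additional targets.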